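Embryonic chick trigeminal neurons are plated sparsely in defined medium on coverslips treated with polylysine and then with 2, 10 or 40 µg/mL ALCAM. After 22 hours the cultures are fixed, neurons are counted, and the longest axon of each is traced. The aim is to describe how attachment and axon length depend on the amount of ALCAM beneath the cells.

Write each length as L = f(ρ, B), where ρ is accessible ALCAM density and B is all other support. Coating leaves ρ unknown. Meanwhile B can sustain substantial growth within a day, apparently through shed proteins, even without polylysine. If B already suffices, changing ρ barely moves L, so flat data cannot establish inactivity. The contributions need not add, so subtraction cannot recover f(ρ, 0).

It follows that B must be removed physically. Take glass bearing hexagonal arrays of 5 nm gold dots and block the intervening surface with polyethylene glycol (PEG) silane.

To fix ρ, give the dots thiol-nitrilotriacetic acid, nickel, and then ALCAM His-tagged at its membrane-proximal end. With one outward-facing molecule per dot, a spacing of d nanometers gives ρ = 1.155 × 10⁶/d² per µm². Widen d from near-native density until attachment fails, and analyze counts and lengths separately.

The shed-protein explanation is inferred, and masking is not found everywhere. Test for it on bare glass, and require empty PEG-only controls and axons that stop at the pattern's border.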